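Two dishes receive exactly the same dose of inducer to switch on an introduced gene. In one, we also destroy the cofactors CBP and p300, to ask whether the gene's protein needs them to bind chromosomes. That dish can unexpectedly make more protein, possibly hiding weaker binding and making the cofactors look dispensable.

Now consider counting membrane wounds in macrophages by the arrival of a marker, galectin-8. Rapidly mop up calcium and the marker no longer arrives, so wounded cells look protected. One reading is pushed up and the other down, but each treatment has altered something required to make the signal.

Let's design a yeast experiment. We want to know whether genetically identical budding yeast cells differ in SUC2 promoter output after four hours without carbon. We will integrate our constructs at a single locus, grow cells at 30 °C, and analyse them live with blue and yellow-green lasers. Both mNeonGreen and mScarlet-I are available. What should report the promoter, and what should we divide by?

Ask what else so sweeping a treatment touches. Between promoter and detector, a protein must be made and must shine, and a change in either will be credited to the promoter. Here it helps to know that glucose withdrawal strongly acidifies only some cells. mNeonGreen dims, probably as a result, while mScarlet-I stays bright, which their similar quoted pKa values wouldn't tell you. Like the missing wound marker, missing green would suggest that less is happening, and a green-to-red ratio could invent an inactive population.

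We could rebalance our two dishes by adjusting the inducer, but these cells share a flask, so we must change the marker. Put mScarlet-I behind SUC2 and test it with a known stimulus. Remove doublets and budding cells from the analysis, then divide red height by forward-scatter height, letting size represent general expression. Finally, starve constitutive controls of both colours, and verify that red correlates with scatter and remains one population after division.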